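In transaminase assays using 2-(4-nitrophenyl)ethan-1-amine (NPEA) as the amine donor, shaking a sealed plate upside down collects the red precipitate on the adhesive film as a transparent layer. Absorbance at 440 nm rises about linearly with known amounts of consumed pyruvate from 0.1 to 1.0 mM. The layer is the likely reason the reading is quantitative. The conventional assay reportedly gives an opaque suspension and only semi-quantitative readings. Once the layer has formed, resuspending the wells and replacing the seal would discard the signal held on the film.

This recipe works, although its advantage over an upright plate is unproven.

1. Set up 200 µL reactions in a clear 96-well plate with 10 mM NPEA, 20 µM pyridoxal phosphate, your acceptor and transaminase in 50 mM HEPES, pH 7.5. A loading of 0.15 mg/mL works for some enzymes.
2. Include blanks and 0.1–1.0 mM pyruvate standards, reacted the same way to completion over 24 h.
3. Seal with clear adhesive film (Bio-Rad MSB-1001) and shake film side down at 37 °C and 600 rpm.
4. At each time point, turn the plate upright and read through the same film, averaging nine positions per well at 440 nm. Invert it again to continue.
5. Convert absorbance using the endpoint standards, staying within their range.

The method gives time courses up to 36 h with some transaminases on oxidized galactose, oligosaccharides and soluble polysaccharides. Direct product analysis ranks these enzymes the same way. The accuracy of low polysaccharide yields is unproven, so confirm those independently. Recalibrate for other films or volumes.

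Collection is incomplete when galactomannan gels during one-pot oxidation and amination, probably because the gel traps precipitate. With 0.29% galactomannan and 0.15 mg/mL transaminase, lower the galactose oxidase fivefold, from 29.8 to about 6 µg/mL, scaling the accompanying catalase and peroxidase with it. With at least one transaminase, this cuts color in the liquid by about three quarters and costs under a tenth of the product signal. Lower doses cost more product.

For other samples, especially viscous or insoluble ones, check a spare plate containing samples, standards and matching blanks without transaminase. At the endpoint, peel and rinse the film, then read film and liquid separately, subtracting the blanks. If samples leave much more of their color in the liquid than standards do, calibrate in that matrix and confirm the yield directly. If they deposit it as the standards do, use the pyruvate curve with those blanks subtracted, and keep the original film on for every reading.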